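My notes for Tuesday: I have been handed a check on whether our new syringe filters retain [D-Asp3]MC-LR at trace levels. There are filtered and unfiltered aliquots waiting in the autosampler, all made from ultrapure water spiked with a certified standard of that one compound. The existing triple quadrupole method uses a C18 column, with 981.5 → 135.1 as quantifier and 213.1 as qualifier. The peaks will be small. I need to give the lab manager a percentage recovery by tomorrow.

Can I trust 135.1 here? It can read high when abundant MC-LR brings along isomers lacking an Adda backbone methyl, which coelute with [D-Asp3]MC-LR and share both generic fragments. In such an extract I would quantify on 539.3 and qualify on 375.2.

These vials, though, hold one certified compound in pure water, so there is no MC-LR-rich material to supply those isomers. I will keep the stronger 135.1 transition, check retention and ion ratio as usual, and report recovery as 100 times the filtered concentration divided by the unfiltered concentration.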